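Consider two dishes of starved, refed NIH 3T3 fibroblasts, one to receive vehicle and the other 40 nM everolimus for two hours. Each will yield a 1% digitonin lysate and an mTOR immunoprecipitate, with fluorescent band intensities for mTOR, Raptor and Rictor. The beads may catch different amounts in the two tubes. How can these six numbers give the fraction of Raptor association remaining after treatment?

A partner's signal is proportional to captured mTOR, M, times the partner recovered per mTOR. Dividing by M cancels capture, and dividing by vehicle cancels antibody sensitivity:

f = (partner / M) with drug ÷ (partner / M) with vehicle.

Substituting Rictor for M instead gives f(Raptor) / f(Rictor), which is correct only if f(Rictor) equals one. Here everolimus pushes both fractions below one, so that quotient understates Raptor loss. Phospho-AKT S473 nevertheless persists, so f cannot stand for kinase output.

Therefore, calculate f separately for each partner, report it as recoverable association, and take signaling from phospho-blots.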